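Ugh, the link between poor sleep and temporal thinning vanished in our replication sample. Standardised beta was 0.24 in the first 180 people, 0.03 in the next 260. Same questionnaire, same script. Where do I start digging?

My best bet is that the first estimate was inflated by chance, especially if temporal cortex was the best of several regions or sleep scores. Your approximate 95% intervals are 0.10 to 0.38 and -0.09 to 0.15, so a true effect near 0.1 fits both. The gap is only about two standard errors.

Start with the original sample. Plot the adjusted relationship, try robust regression, and count the analyses you tried. If a few people or one covariate choice carry the result, you probably have your explanation.

Next, check motion, because poor sleepers may move more and motion makes cortex look thinner. Apply identical QC to both samples and adjust for a quality measure such as Euler number. If the 0.24 shrinks substantially, suspect artefact.

Then compare the samples on age, spread of sleep scores, apnoea, scanner and follow-up interval. Fewer poor sleepers or shorter follow-up could hide a real effect. Check ID matching, reversed items and missing value codes too, since the same script can misread a new export. Age should predict thickness in both samples, and sleep should track mood, so a failure there tells you which data to inspect.

If nothing turns up, report both results and a pooled estimate adjusted for sample, noting that it may still be optimistic. Confirming a beta of 0.1 with 80% power would take about 800 people.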